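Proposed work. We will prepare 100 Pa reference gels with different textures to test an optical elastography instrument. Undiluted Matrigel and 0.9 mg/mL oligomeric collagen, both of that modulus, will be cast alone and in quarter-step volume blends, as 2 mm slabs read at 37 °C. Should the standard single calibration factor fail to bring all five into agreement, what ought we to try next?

Colleague's review. Three of these standards inherit their nominal value from their ingredients. That is risky for any solid held together by a sparse network. Combining two such materials lowers the concentration of each, and the modulus drops more than proportionally.

Here the middle slab contains half the collagen, which alone would provide only a quarter to an eighth of the original stiffness, and the Matrigel is halved as well. An accurate instrument would read low. You might blame texture and introduce a correction that erases a true difference.

Although the pure gels match, the 50% and 75% Matrigel slabs should be expected to be softer than both, with the 25% slab holding its value. The probable reason is that thinning and disconnection of fibrils cost more than pore filling adds. The depth of the dip is not well established, so give each standard a measured value before adjusting the optics. Using one Matrigel lot, polymerise at least three samples per composition on a rheometer for 30 minutes at 37 °C. Record the storage modulus at 1 Hz and 1% strain, and use those values in place of the nominal 100 Pa.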